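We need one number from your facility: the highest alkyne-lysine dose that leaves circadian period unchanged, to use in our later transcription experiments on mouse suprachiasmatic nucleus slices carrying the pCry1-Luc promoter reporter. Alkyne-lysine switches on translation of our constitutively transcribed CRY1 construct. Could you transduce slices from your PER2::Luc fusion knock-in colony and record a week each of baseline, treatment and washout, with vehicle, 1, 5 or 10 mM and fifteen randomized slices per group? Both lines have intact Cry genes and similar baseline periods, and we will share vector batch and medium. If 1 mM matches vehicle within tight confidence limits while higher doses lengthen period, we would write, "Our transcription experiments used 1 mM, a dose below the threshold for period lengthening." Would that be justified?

I would be measuring a threshold in PER2::Luc slices, and the sentence applies it to pCry1-Luc slices. Within our colony the design looks good. Fifteen randomized slices per group, individual baselines and washout should separate treatment from drift, tight limits make a null meaningful, and lengthening at higher doses would indicate a responsive system. Shared vector and medium remove two obvious differences between sites.

Transferring the number still assumes both reporters merely watch the clock. That is reasonable for pCry1-Luc, where a promoter drives free luciferase. In our knock-in, though, luciferase is attached to the endogenous PER2 protein. CRY1 binds the C-terminal region of PER2, the end carrying the fusion, and the partners affect each other's stability and nuclear entry. So I would be titrating CRY1 against a modified version of its own binding partner. If the fusion changes PER2 abundance, turnover or binding, it could change how much extra CRY1 the clock tolerates.

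Do intact Cry genes and similar baseline periods dispose of that? They show the clocks run alike unperturbed, but two clocks with the same period can respond differently to added repressor. I don't know the size or direction of any difference, yet even a modest shift could leave 1 mM inactive in our slices and lengthening period in theirs. More PER2::Luc slices would not reveal it, and the resulting phase drift could masquerade as a transcriptional effect.

The sentence would therefore not be justified by our colony's data alone. I will ask for pCry1-Luc animals or slices, run the same dose series in those, and report the highest tested dose whose period change stays within a pre-agreed margin of vehicle.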